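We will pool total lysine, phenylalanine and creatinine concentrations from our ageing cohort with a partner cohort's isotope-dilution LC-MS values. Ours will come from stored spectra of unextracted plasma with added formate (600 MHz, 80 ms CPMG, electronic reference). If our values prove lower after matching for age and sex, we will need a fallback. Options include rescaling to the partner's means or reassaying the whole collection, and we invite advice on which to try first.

Before choosing, ask whether the two assays see the same pool of molecules. One frees the analyte from its surroundings, while the other leaves it among large molecules and rejects quickly relaxing signal. Under the second arrangement, even fleeting binding costs intensity, and the cost varies between specimens.

Your plasma values should therefore be expected to run low, typically by up to 30% and for lysine by up to half. The gap could pass for a population difference. Rescaling would erase any true difference while leaving individual binding errors in place, and wholesale reassay would use up irreplaceable plasma.

I would go back to the stored spectra, because fast-exchange binding widens each line in step with the signal lost. The standards you need can be run now: protein-free, well shimmed, and matched for buffer, temperature and apodization. For every participant, subtract the standard's half-height width from that of a resolved metabolite line. Remove the shimming contribution too, taken as formate's width in that sample minus its width in the standard. At your settings, multiplying the visible concentration by about 1 + 0.567 × the residual in Hz estimates the total. Thaw only enough aliquots to check this by methanol extraction, aiming for agreement within about 10%, and enter the values in the pooled dataset as linewidth-corrected estimates.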